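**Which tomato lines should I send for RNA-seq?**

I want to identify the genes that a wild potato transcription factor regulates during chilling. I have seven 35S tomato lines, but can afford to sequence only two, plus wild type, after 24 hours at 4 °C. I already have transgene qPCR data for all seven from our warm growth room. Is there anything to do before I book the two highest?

**Best answer:** You could miss real targets and wrongly call the factor inactive, because stress can deplete even a 35S-driven transcript. Evidence is limited to one gene under salt, so check yours in the cold.

Run qPCR on every line and wild type, warm and after your exact chilling treatment, with three independent pools each. Subtract the mean Ct of cold-stable references from the transgene Ct to get ΔCt. Sequence the lines with the lowest chilled ΔCt, and report retention as 2^−(chilled ΔCt − warm ΔCt). If all lines fall sharply, finding few targets would be inconclusive.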